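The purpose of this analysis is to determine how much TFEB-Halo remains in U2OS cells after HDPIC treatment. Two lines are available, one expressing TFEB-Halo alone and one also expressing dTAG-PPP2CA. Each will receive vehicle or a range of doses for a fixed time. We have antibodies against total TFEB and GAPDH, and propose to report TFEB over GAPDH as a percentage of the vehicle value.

The proposed readout is appropriate. HDPIC lowers TFEB-Halo in U2OS cells as its dose rises, without the gel shift that signals dephosphorylation. This creates a problem when a phospho-specific band is normalised to a housekeeping protein, because missing protein can then pass for removed phosphate. A claim of that kind needs total target measured alongside and an inactive phosphatase control. The present study makes no claim about phosphorylation. Abundance is the quantity of interest, and total TFEB over a loading control measures it directly.

The analysis will follow these steps.

1. Vehicle and treated samples from each line will be harvested together, and equal amounts of protein will be run on one blot.
2. The membrane will be probed for total TFEB and GAPDH, with both signals kept within the linear range.
3. The region measured will cover every band of the fusion and any smear, so that protein which migrates differently is still counted. Local background will be subtracted.
4. For each lane, R will be calculated as the TFEB-Halo signal divided by the GAPDH signal.
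5. The percentage remaining will be 100 × R(treated)/R(vehicle), using the vehicle sample from the same line and blot.
6. Values from independent repeats will be plotted against dose, separately for each line. A decline in the line without dTAG-PPP2CA will show depletion that does not depend on recruiting the phosphatase.

The cause of the loss is unknown, so the report will describe it as reduced abundance without naming a mechanism. No phospho-antibody, inactive mutant or change of tags is needed to answer this question. The study will proceed with total TFEB-Halo over GAPDH as its endpoint.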